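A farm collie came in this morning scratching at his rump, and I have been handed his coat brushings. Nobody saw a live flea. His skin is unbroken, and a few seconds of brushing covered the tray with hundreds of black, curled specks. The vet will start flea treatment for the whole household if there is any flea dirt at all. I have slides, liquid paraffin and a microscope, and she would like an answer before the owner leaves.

Will a slide be enough? It can let me down when a dog's brushings hold only one or two small fragments, because these are easily overlooked among skin scale in oil. For such samples I would halve the dry debris and test one half on wet blotting paper, where dissolved blood spreads into a visible halo.

This tray, however, holds hundreds of specks. If they are flea dirt, the contamination is heavy and the slide will be crowded with it. I only need to identify material that I already have in plenty, and either test usually manages that. Adding paper would be very unlikely to change the answer.

I will go ahead with the usual mount. I still need to look properly, since a farm dog can carry soil and plant matter that fool the naked eye. I will remove the hair, put the debris in liquid paraffin and scan the coverslip in rows at ×40 total magnification with the condenser lowered. If the specks are dark red and comma-shaped or round, I will report flea dirt as present.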